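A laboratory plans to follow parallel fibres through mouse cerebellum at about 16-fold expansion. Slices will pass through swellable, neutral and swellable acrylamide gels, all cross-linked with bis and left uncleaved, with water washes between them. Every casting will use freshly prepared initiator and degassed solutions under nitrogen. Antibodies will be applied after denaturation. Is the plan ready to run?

Oxygen inhibition is the familiar concern, but degassing and nitrogen address it.

Less obvious is that each polymer forms within an earlier one that can still react. Wherever unused linking groups remain fixed to a network, later growth can capture them and stitch the two together. Singly reacted bis leaves just such vinyl groups, which water cannot extract. The stitching probably reduces swelling or makes it irregular, so fine fibres could become harder to follow.

The plan should gain a step that exhausts these groups. After the first expansion, and again after the neutral gel sets, give the sample 2.5 hours at 37 °C with gentle agitation in 0.2% ammonium persulfate and 0.2% TEMED in water, omitting monomer. Follow each treatment with half-hour water washes at 37 °C and then room temperature. Apply antibodies after the first treatment and verify their signal after the second. Measure the gain in fibre continuity against an untreated neighbouring slice before committing the series.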